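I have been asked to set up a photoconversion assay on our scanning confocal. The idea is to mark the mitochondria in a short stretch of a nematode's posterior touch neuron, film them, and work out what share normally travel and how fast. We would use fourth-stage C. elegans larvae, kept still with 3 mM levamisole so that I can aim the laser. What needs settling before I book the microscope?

The paralytic needs settling first. In these cells at this age, that dose about doubles the share of mitochondria in motion relative to holding the worm under a membrane without it. It does so even in an identical mount, and marking the organelles by photoconversion won't get me around that. I'd bet the drug also slows anterograde movement, though the slower speeds on agarose could come from the mount.

So I need a chip with a flexible PDMS membrane, and plain buffer. I'll fix one pressure, one stretch of axon and one movement threshold for every animal. I must check that body jitter falls below the threshold and that small, dimly converted mitochondria stay visible as they travel. Then each worm gets its own value of moving divided by total, with anterograde and retrograde speeds listed separately.

I should avoid the word "normally" in the write-up, since I have a nagging suspicion that squeezing might hold some movement back. I'll book the chip and call the result baseline motility under drug-free restraint.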